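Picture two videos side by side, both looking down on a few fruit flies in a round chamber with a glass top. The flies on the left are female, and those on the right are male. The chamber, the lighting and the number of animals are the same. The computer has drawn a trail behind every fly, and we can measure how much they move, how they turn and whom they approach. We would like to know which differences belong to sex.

My first question is how high that glass sits. Females are bigger, so the same chamber is a tighter fit for them. Bring the lid from three millimetres down to two and everybody keeps walking, but the trails bend more, and locomotion shifts nearly half again as much in females. Part of your sex difference now comes from the lid.

So build it at three. You will be tempted by two and a half, because flies that cannot overlap are easier to tell apart. But that height is untested, and think about how little you gain. If the computer confuses two females, what happens to the average of all the females? Usually almost nothing. Take that average, count each video once, and correct a few by hand to be sure. Mixed groups and questions about individuals still need their identities fixed.

Then draw a circle just inside the busy band along the wall and report each side separately. Spacing can change in the middle while the overall figure looks steady.

Is three perfect? We don't know, as the evidence comes from one strain. If your flies are unusually large, try two heights first.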